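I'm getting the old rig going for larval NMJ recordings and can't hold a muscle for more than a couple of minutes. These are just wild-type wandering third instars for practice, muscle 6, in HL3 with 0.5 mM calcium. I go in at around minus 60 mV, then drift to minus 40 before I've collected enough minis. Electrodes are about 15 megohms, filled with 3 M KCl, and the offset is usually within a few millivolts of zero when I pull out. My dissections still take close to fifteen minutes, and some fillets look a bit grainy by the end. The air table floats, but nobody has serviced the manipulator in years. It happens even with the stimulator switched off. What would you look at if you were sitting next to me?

I'd watch your dissection first, because grainy muscles are usually damaged. Dissect in fresh, ice-cold, calcium-free HL3, stretch less, never touch muscle 6, and work toward five minutes. Record only from smooth, translucent fibers, ideally with input resistance above 5 megohms.

Next I'd check manipulator drift. Park the tip beside a landmark at high magnification for ten minutes. If it moves, tighten the holder and slacken the headstage cable, then service or swap the manipulator if needed.

If the tip stays put and clean fillets still fade, remake the HL3, checking the sucrose and that pH is 7.2. Your electrodes and offset sound fine.

The quickest test is a practiced colleague's fillet on your rig. If it holds, it's your dissection.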